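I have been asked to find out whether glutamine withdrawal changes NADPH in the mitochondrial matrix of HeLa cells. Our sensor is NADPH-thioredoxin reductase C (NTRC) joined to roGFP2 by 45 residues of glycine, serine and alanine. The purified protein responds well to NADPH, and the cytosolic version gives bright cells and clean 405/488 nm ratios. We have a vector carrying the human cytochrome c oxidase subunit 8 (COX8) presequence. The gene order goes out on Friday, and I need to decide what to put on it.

I could paste COX8 onto what we have, but our validation says nothing about import. With the 45-residue linker, this fusion can stay in the cytosol despite its presequence. At 30 residues it reaches mitochondria and keeps essentially the same NADPH response. Linker length is therefore my first design decision.

1. My main construct will be COX8, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2, in that order. Ordinary COX8 is enough. Stronger presequences and new linker compositions are untested extras.

2. I will order the 45-residue version alongside it with the same presequence. The evidence for shortening is qualitative, the mechanism is unknown, and length has not been separated from exact sequence, so I want to see the pair in our cells.

3. I will image both against a mitochondrial marker. Diffuse cytosolic fluorescence would point to a targeting problem, while dark cells could also mean poor expression or degradation. If I need proof of matrix localization, I will use protease protection.

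4. I will keep a variant that both localizes and senses. Its inactive control gets the same linker, with all four NTRC active-site cysteines changed to serines. Dithiothreitol and peroxide cannot prove sensing, since roGFP2 responds to them even in that mutant. Instead I will add NADPH to the purified dimer, because the monomer is unresponsive, and perturb NADPH supply in cells.

5. I will calibrate the 405/488 nm excitation ratio by fully reducing and oxidizing the sensor inside the mitochondria. Every withdrawal run needs time-matched untreated cells, because nutrient-poor imaging buffer can itself make the mitochondrial signal drift toward oxidation.

Friday's order will have both lengths on it, and I expect to do the glutamine experiment with the shorter one.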